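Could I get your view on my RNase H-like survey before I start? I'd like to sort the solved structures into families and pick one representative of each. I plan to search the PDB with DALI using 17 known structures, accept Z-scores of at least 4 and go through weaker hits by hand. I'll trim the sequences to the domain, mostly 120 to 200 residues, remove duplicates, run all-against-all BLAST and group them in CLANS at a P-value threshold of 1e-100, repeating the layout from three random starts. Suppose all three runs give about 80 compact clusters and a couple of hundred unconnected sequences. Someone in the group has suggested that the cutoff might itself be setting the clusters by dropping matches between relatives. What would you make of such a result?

CLANS draws sequences together along the BLAST matches that pass your threshold, and anything weaker contributes no attraction. How significant a match can become depends on its length as well as its similarity. A protein aligned to itself scores roughly 2 bits per residue, so your domains have a ceiling of about 240 to 400 bits. Reaching 1e-100 takes somewhere around 300 to 350 bits, depending on the search space and how BLAST calculates the statistics.

That puts the cutoff very close to the best score these sequences can achieve. The shortest domains could fail even against an identical copy, and the longest would need something like 75 to 90% identity. Members of one RNase H-like family often share only 20 to 40%, so nearly all the links you need would be discarded.

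Your colleague is right, then. The 80 clusters would mostly be point mutants, alternative constructs and very close orthologues that survived duplicate removal. The unconnected sequences would include many ordinary family members that are short or have no nearly identical neighbour in the PDB. Agreement between three random starts wouldn't help, because each run lays out the same depleted set of connections. Picking one representative per cluster would sample some families repeatedly and miss others altogether.

You can keep the DALI search and the trimming. I'd retain BLAST hits down to about 1e-3, then cluster at a series of thresholds, perhaps from 1e-20 to 1e-5, looking for groups that persist over a range. Check that known families, such as RNase HI, RNase HII and the retroviral integrases, each hold together while staying distinct. For relatives too distant for BLAST, use profile comparisons or all-against-all DALI scores, and choose your representatives once those groupings are settled.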